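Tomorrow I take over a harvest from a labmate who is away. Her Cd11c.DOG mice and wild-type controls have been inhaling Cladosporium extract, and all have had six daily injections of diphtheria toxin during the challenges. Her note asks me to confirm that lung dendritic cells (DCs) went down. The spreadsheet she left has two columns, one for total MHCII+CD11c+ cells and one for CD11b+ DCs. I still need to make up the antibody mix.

Both columns could stay flat even if depletion worked, because CD64+ inflammatory DCs can overshoot control numbers and replace the missing conventional cells in those gates. I will add XCR1, Mgl2, CD26 and CD64, and exclude macrophages by combined markers. My verdict will rest on XCR1+ cDC1s and CD26-high Mgl2+ cDC2s, each scored as 1 − (mean transgenic count / mean control count). Evidence for the offset is narrow, so I will also count CD26-low CD64+ DCs and see whether their gain covers the loss.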